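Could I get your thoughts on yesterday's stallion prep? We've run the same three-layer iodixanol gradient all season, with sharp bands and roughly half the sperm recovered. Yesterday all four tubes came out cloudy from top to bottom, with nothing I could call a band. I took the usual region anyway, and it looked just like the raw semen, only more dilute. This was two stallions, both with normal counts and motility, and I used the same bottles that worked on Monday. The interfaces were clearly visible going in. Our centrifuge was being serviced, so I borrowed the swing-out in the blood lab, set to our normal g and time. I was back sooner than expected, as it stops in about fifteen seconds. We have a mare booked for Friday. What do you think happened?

My best bet is the brake on the borrowed centrifuge. Stopping in fifteen seconds suggests hard braking, which can swirl the layers together after the bands have formed. That would explain four uniformly cloudy tubes from good interfaces and proven reagents.

These are the possibilities, likeliest first:

1. Braking remixed the gradient, perhaps helped by fast acceleration. Use the slowest acceleration and switch the brake off, allowing several minutes to coast down.
2. The force was too low. Check that the display was in RCF rather than rpm, and that the correct rotor was selected. Entering 1,000 rpm instead of 1,000 × g gives only about 150 to 200 × g in a typical benchtop swing-out. However, that should leave the interfaces visible, with most sperm near where you loaded them.
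3. The tubes shook or the buckets didn't swing freely. Use snug adapters, balance by weight and check that your capped tubes clear the rotor when horizontal.

Before Friday, look at the settings you used, then spin a spare sample on two gradients with gentle acceleration and no brake. Sharp bands and your usual 50% recovery mean you're ready. If you have no semen to spare, tint alternate layers of a dummy gradient with phenol red or food colouring and see whether they survive the spin. Recheck the brake on the day, since a shared machine may have been reset. The same goes for your own if it returns from servicing.

If the trial still fails, borrow another swing-out that can coast. On Friday, hold back enough extended semen for a dose before committing the rest to gradients. With normal counts and motility, either stallion should be fine for routine insemination without selection, using about 500 million progressively motile sperm fresh, or a billion if shipped cooled. If you need to concentrate it, spin at 400 to 600 × g for 10 minutes and resuspend in extender.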